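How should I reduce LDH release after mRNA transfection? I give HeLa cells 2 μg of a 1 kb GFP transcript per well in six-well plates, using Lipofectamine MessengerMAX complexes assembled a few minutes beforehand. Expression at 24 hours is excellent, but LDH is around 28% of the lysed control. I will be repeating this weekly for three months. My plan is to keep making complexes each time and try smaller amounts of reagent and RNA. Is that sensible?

Yes, keep making them each time and titrate. There is a similar situation in which preparing a batch well ahead helps. Particles made with the amphipathic peptide WRAP5 can damage membranes when fresh, probably through excess free peptide, and can become gentler after a month or more at 4 °C. MessengerMAX, however, is a lipid reagent. That peptide behavior gives you no reason to store your complexes, and holding them beyond the recommended incubation can cost activity.

Follow the manufacturer's mixing times and set up a small grid, for example 0.5, 1 and 2 μg of mRNA, each at the lower and upper recommended reagent-to-RNA ratios. Seed all wells equally, and include untreated, reagent-only and fully lysed controls. Keep the medium the same throughout, because serum contributes background LDH.

The next day, subtract the untreated LDH reading from each sample, divide by the difference between the lysed and untreated readings, and multiply by 100. Measure GFP in those same wells. Pick the least damaging condition that gives enough signal, and prepare it fresh each week.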